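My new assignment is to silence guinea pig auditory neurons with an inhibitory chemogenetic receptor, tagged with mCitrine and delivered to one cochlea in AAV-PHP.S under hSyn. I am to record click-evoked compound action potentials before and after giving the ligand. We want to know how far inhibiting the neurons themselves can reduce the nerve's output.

Clicks reach these neurons through inner hair cells, so a receptor that reduced hair cell transmitter release could also shrink my signal. I can't exclude that by pointing to hSyn. In gerbils, an opsin construct with this capsid and promoter labels inner hair cells, including most of them after neonatal injection. I don't know whether guinea pigs behave alike, so I need to look.

I'll treat about three ears at our intended dose, age and route. My control ear will come from an untreated animal, because virus can travel to the opposite side. I'll keep sections from every turn that include both hair cells and ganglion, and stain for the tag, calretinin and parvalbumin. Then I'll count all inner hair cells and those brighter than the non-neural background mean plus two standard deviations. A dark row will only persuade me if it is complete and the neurons are labelled.

If I get that result, I'll start the silencing series. If the row carries receptor, I'll report both cell types and hold the series until another dose, capsid or cassette passes the same count.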